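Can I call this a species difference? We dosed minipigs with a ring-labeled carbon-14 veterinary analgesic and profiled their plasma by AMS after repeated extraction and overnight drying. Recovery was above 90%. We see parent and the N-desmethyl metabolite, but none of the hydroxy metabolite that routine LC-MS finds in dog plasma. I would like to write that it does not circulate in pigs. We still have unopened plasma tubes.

Radioactivity recovery follows the label, whichever molecule carries it. An N-hydroxymethyl metabolite can lose formaldehyde during a long preparation and be counted as N-desmethyl drug with no counts lost. Your species difference could therefore be a difference in sample handling.

Thaw unopened tubes covering the profiled period. Precipitate the proteins once with cold solvent and inject promptly, without drying, on a high-resolution LC-MS. Run the old extract alongside, since by itself it can only repeat the AMS answer. Look for your known metabolites, especially parent +15.995 Da and −14.016 Da, verify retention and fragmentation, and compare each signal relative to parent.

If the hydroxy peak shows up only with the quick preparation, it circulates in pigs, and your desmethyl percentage may include it. Its concentration would need a calibrated assay with stability controls.

Experience with this artifact is thin, so check your compound by spiking a standard into blank pig plasma and trying both preparations. For now, you can claim only that it was not detected in processed extracts.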